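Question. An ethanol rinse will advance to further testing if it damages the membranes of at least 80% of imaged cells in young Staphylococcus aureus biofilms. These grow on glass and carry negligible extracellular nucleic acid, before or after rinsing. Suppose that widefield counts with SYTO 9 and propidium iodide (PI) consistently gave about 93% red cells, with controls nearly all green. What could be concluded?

Model answer. Damage is being recognised through cell contents, which severe injury may remove, so the worst cases could go uncounted. Here, cells apparently emptied of nucleic acids can lack PI yet retain SYTO 9 at their perimeter, where PI does not displace it. Widefield imaging makes these rings look live. Findings differ between laboratories, so anyone needing an exact figure should check the green cells at higher resolution.

This decision, however, concerns a minimum. With extracellular staining negligible, red is a floor on damage and green a ceiling on survival. Finding rings could only raise the damaged share above 93%, which already exceeds 80%. The ordinary count is sufficient, and the rinse should advance.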